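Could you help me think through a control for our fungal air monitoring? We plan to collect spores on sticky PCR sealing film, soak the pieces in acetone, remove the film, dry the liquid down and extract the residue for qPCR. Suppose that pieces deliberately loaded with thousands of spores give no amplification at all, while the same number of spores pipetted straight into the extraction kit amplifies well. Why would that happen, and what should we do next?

Releasing spores with solvent is the natural way to keep plastic and glue out of an extraction, but it can cost you the entire qPCR signal. This happens with ethanol as well as acetone, and it makes loaded film look empty.

The reason is unknown. The solvent may interact with the glue in a way that disrupts purification, or the spores may simply remain on the film or the tube wall. Your result would not distinguish these. You can avoid both by bead-beating the film itself, which can give roughly the yield of film-free spores. Data on both the loss and the remedy are limited, so I would proceed like this.

1. Choose Bio-Rad Microseal 'B' (MSB1001B) and PowerSoil Pro if you can. Comparable recovery is known for that pairing, with Aspergillus and Talaromyces dried on from liquid.
2. Leave out the solvent. Double a 3 × 1 cm piece over loosely, letting only its edges touch, and add it to the bead tube with 800 µL of the kit's lysis solution.
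3. Give it two sets of three 45-second cycles at 4.5 m/s, pausing 15 seconds between cycles and chilling on ice after each set. Follow the remaining kit steps, eluting with 36 µL of C6.
4. Before collecting real samples, dry about 10,000 spores onto each test piece. Run direct beating, your acetone method and film-free spores in triplicate, and include an unloaded film.
5. Put known DNA into an aliquot of each extract. Late amplification calls for dilution or cleanup and another run.
6. Require recovery within about twofold of the film-free spores, then confirm it at your expected field load. Detection is unreliable below about 100 spores per piece and occasionally fails above that.

Do this test for any other adhesive, however sound it looks after beating. Other PCR films can yield less in the field, and carbon tape can shed its adhesive and give no signal.

Drop the acetone step and adopt direct beating once it passes. If its yield stays poor with no inhibition, change the adhesive or the lysis conditions.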